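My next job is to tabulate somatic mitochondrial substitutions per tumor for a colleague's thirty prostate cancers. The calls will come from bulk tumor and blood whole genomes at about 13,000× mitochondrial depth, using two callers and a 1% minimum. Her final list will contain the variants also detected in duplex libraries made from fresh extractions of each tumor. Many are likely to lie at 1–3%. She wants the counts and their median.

Can I count the ones at 1–3%? The trouble with that range arises when the calls rest on ordinary bulk genomes alone. There, a 1% cutoff can admit extra T>G substitutions that may be artifacts, even with great depth and agreeing callers, and I would normally count only above 5%.

But everything on her list will also have been seen in a duplex library from a separate extraction. That is independent, error-corrected confirmation, which is just the evidence a low-level call needs. Raising the cutoff would only throw away confirmed mutations, and any T>G on this list counts like any other substitution.

So this is a straightforward tabulation. I'll group the list by tumor, count each variant once, and enter zero for any tumor without one, so that all thirty contribute to the median. The table legend will say that variants were called at 1% heteroplasmy or more and confirmed by duplex sequencing. I'll use the whole list and send her the counts and the median.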